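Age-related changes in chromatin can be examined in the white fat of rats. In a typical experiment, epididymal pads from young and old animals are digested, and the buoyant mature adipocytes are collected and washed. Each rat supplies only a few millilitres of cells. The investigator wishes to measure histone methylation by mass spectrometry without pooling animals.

A mature white adipocyte is almost all lipid, with little cytoplasm to contaminate a histone extract. Purifying its nuclei therefore achieves little and can cut yield by half or more. Instead, homogenize whole cells in 0.33 M sulfuric acid, initially volume for volume. Skim the oil after gentle centrifugation, recombine pellet and liquid, and extract for two hours at 4°C. Clear for one hour at 100,000 × g, then precipitate with 25% trichloroacetic acid. Because support comes only from human adipocytes, check rat preparations by H3 immunoblot against an equivalent number of unextracted cells.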